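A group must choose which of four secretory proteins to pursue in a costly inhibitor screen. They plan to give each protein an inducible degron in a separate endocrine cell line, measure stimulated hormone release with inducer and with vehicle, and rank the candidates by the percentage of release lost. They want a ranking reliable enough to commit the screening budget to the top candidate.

The ranking depends on what each percentage measures. Let release be f(a), where a is the protein's activity and equals 1 in the parent. Suppose tagging leaves a fraction t of that activity and induction removes essentially all of it. The untreated parent then gives P = f(1), the tagged line with vehicle gives V = f(t), and the induced line gives I = f(0).

The group wants 1 − I/P, but its comparison yields the depletion effect D = 1 − I/V. Defining the tagging cost as C = 1 − V/P gives

1 − I/P = C + (1 − C)D.

Thus D equals the wanted quantity when C is zero. If release needs high activity, f(t) can lie near f(0), and D vanishes despite complete degradation. The best candidate could rank last. A less demanding phenotype has a different f and may still respond normally.

The priority is therefore to keep t near 1, and an added fluorescent protein is an avoidable risk to it.

1. Tag each candidate with only a linker, minimal degron and HA, unless it must be imaged live.

2. Enrich through a separately expressed drug marker or transient fluorescent Cas9, then clone and genotype.

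3. Set the induction time from an HA immunoblot time course.

4. Measure parent and tagged lines side by side, with and without inducer, in the actual release assay across at least three biological replicates.

5. Calculate C and D. Rank by D where C is near zero and the inducer leaves the parent unaffected.

6. Where C is large and D is small, leave the candidate unranked until a smaller or relocated tag, or an independent perturbation, settles it.

Tag size is a likely but unproven cause of such defects, so measure C even for HA lines. An existing fluorescent line that passes can stay.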